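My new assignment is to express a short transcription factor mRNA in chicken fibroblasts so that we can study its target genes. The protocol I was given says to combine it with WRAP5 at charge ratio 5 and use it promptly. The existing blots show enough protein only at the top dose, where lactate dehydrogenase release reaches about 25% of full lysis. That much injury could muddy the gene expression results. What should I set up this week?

The instruction I should question is "use it promptly." Storage time is a variable too, and WRAP5 particles left assembled for 30–90 days at 4 °C can lose much of their toxicity yet still deliver well. This week, then, I will refrigerate a mixed batch. In a month I will test it against a new mixture at the top dose, sharing one plate and one blot, because sparse HeLa evidence may not carry over to chicken cells. Less leakage with enough protein would justify changing the protocol, whereas losing both would suggest missing material.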